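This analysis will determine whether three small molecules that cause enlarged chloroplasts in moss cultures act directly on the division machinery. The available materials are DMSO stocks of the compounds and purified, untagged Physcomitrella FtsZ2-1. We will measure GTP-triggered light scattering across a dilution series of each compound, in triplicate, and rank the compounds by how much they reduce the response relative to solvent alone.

A ranking made hastily in stroma-like buffer could reflect effects on precipitation and miss a real assembly inhibitor. This isoform aggregates around neutrality and at elevated salt, so even the solvent control would be unreliable.

The reaction medium is therefore fixed as sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Protein at 7.5 µM will receive 5 mM GTP at 25 °C, with DMSO held constant. We will verify the final pH, since acidic additions could precipitate the protein.

At each dose, R will be the ten-minute increase at 350 nm minus the increase in an otherwise identical sample lacking GTP. Fractional inhibition will be 1 − R(compound)/R(solvent). Ranking will proceed only after micrographs confirm that the solvent control forms filaments dependent on GTP.

Experience with this medium is sparse, so DMSO tolerance will be checked by measuring soluble protein after centrifugation. Alkalinity can also change a compound's charge or stability, and a negative result will not exclude activity within the chloroplast.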